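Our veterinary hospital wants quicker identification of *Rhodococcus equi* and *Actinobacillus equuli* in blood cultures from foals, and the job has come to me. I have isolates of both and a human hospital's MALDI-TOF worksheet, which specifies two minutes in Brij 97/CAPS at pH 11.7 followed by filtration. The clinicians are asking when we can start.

First I must test each species' tolerance of that buffer. Even *Rhodococcus* gets no exemption for its wall: thick-walled *Cutibacterium acnes*, and often *Neisseria meningitidis*, reportedly lyse and are lost during filtering. Reports conflict, which is another reason to check here.

I will run seeded blood bottles alongside *Escherichia coli* and confirm that colonies identify. For recurring failures, I will filter equal blood-free portions exposed to buffer or saline, then compare spectra and microscope counts. If only buffer fails, I will use subculture while validating gentler chemistry.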